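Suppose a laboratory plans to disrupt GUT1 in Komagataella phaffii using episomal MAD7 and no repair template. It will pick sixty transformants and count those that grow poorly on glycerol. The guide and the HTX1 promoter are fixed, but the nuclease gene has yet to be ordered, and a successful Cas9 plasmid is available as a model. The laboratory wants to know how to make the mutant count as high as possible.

Fuse the K. phaffii Set7 nuclear localization signal to an exact MAD7 coding sequence already validated with it. A mutant requires that nuclease be made, enter the nucleus and cut, and that the cell survive. Codons influence production and the signal influences entry, so their effects combine and they must be chosen together. This reasoning cannot predict the best pair, and the mechanism remains unproven. In practice, Cas9's SV40 signal usually leaves human-codon MAD7 nearly inactive, while Set7 works far better but varies severalfold between optimizations. Use the sixty colonies to check your pair.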